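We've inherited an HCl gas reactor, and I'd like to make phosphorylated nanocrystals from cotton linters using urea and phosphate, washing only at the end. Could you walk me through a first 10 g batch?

Phosphorylate first and cure fully, because leftover urea or its breakdown products appear to blacken cellulose irreversibly in HCl gas, even when it looks dry and white.

Mix 10 g linters with 17.4 g urea, 3.5 g 85% phosphoric acid and 4.8 g monosodium phosphate dihydrate in 90 mL water. Spread thinly and cure at 105 °C in an extracted oven, as ammonia comes off. Weigh periodically until the mass levels off near half the initial 34 g of dry solids, roughly two to three days. Blend and let it regain ambient moisture, which hydrolysis needs.

Have the reactor's regulator, seals and pressure rating checked, then leak-test with nitrogen in a fume hood, with a trap, caustic scrubber and HCl detector. Pilot 1 g, and cure the rest longer if it blackens. Expose for four hours at about 1.1 bar, rating permitting. Purge thoroughly.

Suspend in water, neutralise to pH 6.5 and wash by centrifuging, using a little NaCl if the solids won't settle. Adjust to pH 9 to 10, dialyse, then sonicate or microfluidize at 1 wt%. Spin out coarse material, and check shape by AFM and charge by conductometric titration, after removing ammonium with 1 M HCl and water.

For speed, dry at 70 °C, cure at 150 °C for 20 to 30 minutes and accept an extra wash before the gas. Alternatively, hydrolyse plain linters overnight and phosphorylate afterwards, though the crystals may not separate as easily.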